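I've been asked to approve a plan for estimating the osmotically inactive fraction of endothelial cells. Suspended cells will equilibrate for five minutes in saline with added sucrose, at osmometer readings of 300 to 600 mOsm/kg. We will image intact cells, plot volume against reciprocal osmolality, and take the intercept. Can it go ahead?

One solute is representing osmotic stress in general, which misleads when the outcome also responds to the solute's other properties. Survival can do so: endothelial monolayers sometimes suffer more in sucrose than in nominally equal NaCl. Labs disagree about that, so for a damage limit I would check both and respect the lower tolerance.

But our outcome is equilibrium volume, in mild solutions of measured strength. Water moves until its activity is equal on both sides of the membrane, whichever impermeant solute is outside. Sucrose stays outside over these few minutes, making it a textbook choice for this plot. I'll approve the single series, fit the straight line, and divide its intercept by the isotonic volume.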